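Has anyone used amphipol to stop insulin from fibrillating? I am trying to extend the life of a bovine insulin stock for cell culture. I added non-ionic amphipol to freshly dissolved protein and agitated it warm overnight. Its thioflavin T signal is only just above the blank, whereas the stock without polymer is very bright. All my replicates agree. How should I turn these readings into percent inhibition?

A percentage calculated from those readings could credit the polymer with protecting a tube full of fibrils. With Aβ42, adding this polymer to monomer allows extensive fibril growth with little fluorescence, perhaps because a polymer coat excludes the dye. Adding it to oligomers already made in detergent keeps them fibril-free, yet the readings are nearly alike. That evidence concerns one peptide, so test insulin directly.

First, examine both overnight stocks by negative-stain electron microscopy, alongside polymer alone. Compare several fields and look for particles lining any fibrils. If the dim stock contains many fibrils, the dye is under-reporting, however well your replicates agree.

For a number, pellet the aggregates and measure protein with an assay that tolerates the polymer. Calculate the sedimented fraction as 1 − (supernatant concentration / total concentration) for each stock. This includes non-fibrillar aggregates, so read it alongside the images.

If fibrils are absent, identify the soluble material by size exclusion chromatography and NMR or limited proteolysis. Until then, claim only a lower signal.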